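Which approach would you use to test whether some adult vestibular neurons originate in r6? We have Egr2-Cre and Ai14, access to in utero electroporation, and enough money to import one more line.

I would import MafB-Cre, which covers r5 and all of r6, and compare its fate map with Egr2-Cre, which marks r3 and r5. Vestibular neurons labeled by the first but not the second are your r6 candidates. The Hoxa3-Cre transgene is also described as an r5/r6 driver, but it misses caudal r6, so a negative result would leave your question open. A Hoxa3 knock-in also labels more caudal tissue.

1. Validate the line with Ai14 at E9.5 to E10.5, since the exact edge can vary with reporter and background. Use Egr2 for r5 at the earlier stage and Hoxb4 for the r6/r7 boundary. Check that dorsal r6 is covered to its caudal end and r7 is clear. Ask the donor lab for these images, and for adult labeling, before paying.

2. Generate Ai14 animals carrying each driver alone and both together. Labeling that the double adds to Egr2-Cre alone, within the MafB-Cre territory, supports an r6 origin. Bring Cre through the father, keep Egr2-Cre heterozygous because the usual knock-in is a null, and exclude animals with body-wide recombination.

3. Start with four to six adults per genotype, cut at 40 to 50 microns, and count every fourth section through the vestibular nuclei. Use NeuN to identify neuronal somata, since Ai14 also fills glia and incoming axons, and MafB-Cre labels microglia. Some differentiated neurons express MafB too, which could mimic an r6 origin, so check your candidates for Cre expression at late embryonic, postnatal and adult stages.

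4. If you care about a particular projection class, add retrograde tracing from the spinal cord or oculomotor nucleus. A defined group labeled heavily by MafB-Cre and hardly at all by Egr2-Cre, with no late Cre expression, is your most convincing result.

Subtraction is weakest where r5 and r6 cells intermingle and the difference is small. In that case, a Cre/Flp intersection that distinguishes them in one animal is better, but it needs a Flp driver and a dual reporter, so look for a collaborator who has them.

I would keep electroporation as supporting evidence only. Many vestibular neurons are born around E10 to E12, when targeting one rhombomere in utero is very difficult, and later injections would miss them.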